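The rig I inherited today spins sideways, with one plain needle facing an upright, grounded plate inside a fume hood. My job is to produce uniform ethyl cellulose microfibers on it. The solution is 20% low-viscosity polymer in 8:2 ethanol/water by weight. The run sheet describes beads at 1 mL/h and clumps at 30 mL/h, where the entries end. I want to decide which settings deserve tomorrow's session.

Those clumps need not mark the upper limit, so retreating would be premature. Horizontal spinning can agglomerate at middling feeds yet give uniform fibers at 150 mL/h. After checking the pump against back pressure, I will try 60, 100 and 150 mL/h. A cone receding into the needle with a steady jet is what I want. It should deliver separate, porous, bead-free microfibers, more regular than at 1 mL/h. Evidence for sideways operation is slim, so I will repeat and image the runs, and point the needle downward if clumping persists.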